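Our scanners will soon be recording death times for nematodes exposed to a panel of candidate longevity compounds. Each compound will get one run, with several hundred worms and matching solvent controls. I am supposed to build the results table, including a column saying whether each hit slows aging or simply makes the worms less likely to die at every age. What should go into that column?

One run's Gompertz fit should not fill it. In genetically diverse female mice, rapamycin's benefit can divide differently between slope and baseline across differently housed and fed cohorts, despite similar hazard ratios. That is my reason to check worms, where I cannot assume either outcome.

I will rerun hits with independent populations from the same starting age and compare slope and baseline effects directly, rather than their P values. Recurring splits will get labels for those culture conditions. For now, I will enter survival curves, hazard ratios and "unclassified."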